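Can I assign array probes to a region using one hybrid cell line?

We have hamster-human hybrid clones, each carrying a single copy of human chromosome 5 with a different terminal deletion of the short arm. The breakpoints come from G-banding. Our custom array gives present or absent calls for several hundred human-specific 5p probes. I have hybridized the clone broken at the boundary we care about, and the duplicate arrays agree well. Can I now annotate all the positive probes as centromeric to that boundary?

Hybridize at least two more independent clones with breakpoints nearer the telomere, including one just past your boundary, and call a probe centromeric only if all of them and your boundary clone retain it.

An array detects sequence wherever it sits. An apparently terminal deletion can keep a distal piece too small for banding, as the wheat line 4AL-13 does, and duplicate arrays will faithfully detect that piece twice. Your clone may well be clean, but its karyotype cannot establish that.

Make a table of probes against clones. Each clone's positives should be a subset of those in every less deleted clone. Reorder the clones to minimize violations, treating the reported breakpoints as provisional. Retest isolated exceptions. A block of probes present in your boundary clone but absent from less deleted ones suggests a retained fragment, so bin it separately and locate it using the other clones. A more deleted clone cannot resolve this, because the block would just seem to fall between the two breaks.

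Then confirm the assignments against the human assembly.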